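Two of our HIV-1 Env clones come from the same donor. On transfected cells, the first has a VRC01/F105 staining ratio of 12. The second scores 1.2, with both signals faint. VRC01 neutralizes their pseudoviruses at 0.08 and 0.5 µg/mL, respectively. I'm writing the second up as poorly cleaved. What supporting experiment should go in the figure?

Your second clone may be cleaved just as efficiently as the first. Neutralization at 0.5 µg/mL is compatible with marginal VRC01 staining, because glycan 197 can shield the CD4 binding site. A ratio of two faint signals cannot support your claim.

Restain both clones with 2G12 and PGT121 to measure expression independently of that site. Alongside, titrate PGT151, PGT145, F105, b6 and 39F. Subtract mock fluorescence throughout, divide each signal by that of an expression marker that binds, and plot the results separately beside cleaved and uncleaved controls normalized identically.

High PGT151 with low F105, b6 and 39F points to cleavage regardless of VRC01, and PGT145 binding strengthens the case. High binding by those three non-neutralizing antibodies means uncleaved or open Env. Expression without either pattern leaves the question unsettled.

Next, check that a cleavage-defective version gains non-neutralizing binding at unchanged expression. Since this behavior is documented in very few Envs, finish by blotting plasma membrane Env precipitated with a cleavage-independent antibody. Mostly gp120, beside an uncleaved gp160 control, would overturn your draft's conclusion.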